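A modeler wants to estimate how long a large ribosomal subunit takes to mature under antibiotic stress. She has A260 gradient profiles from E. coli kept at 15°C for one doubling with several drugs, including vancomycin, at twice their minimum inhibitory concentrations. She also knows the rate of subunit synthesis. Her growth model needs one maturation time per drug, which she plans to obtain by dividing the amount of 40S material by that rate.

Let precursors P form at rate J and mature with rate constant k. Neglecting growth dilution and decay, dP/dt = J − kP, so at steady state the maturation time is 1/k = P/J.

A gradient, however, reports everything sedimenting together. The measured amount is M = P + D, where D is other material, including damaged particles. Thus M/J overestimates the time by D/J.

An unrelated drug target does not guarantee D = 0. A cold doubling in vancomycin can produce a 40S particle, conceivably through lysis. Neither its cause nor its generality is settled, so each treatment needs checking.

Three tests follow from how the pools arise.

1. Precursors receive new RNA promptly. Introduce [14C]-uridine with the drug, sample at 0.01, 0.15 and 1 doubling, and use times before lysis or a vancomycin peak.
2. Precursors are still being built. Verify assembly factors and excess unprocessed rRNA against equivalent vehicle fractions.
3. Productive precursors become ribosomes. Wash, chase with 1000-fold excess unlabeled uridine, and require label to reach mature particles, allowing three hours and chasing vehicle cells too.

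Use P/J only for validated, steady pools. Otherwise, leave that drug's maturation time undetermined.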